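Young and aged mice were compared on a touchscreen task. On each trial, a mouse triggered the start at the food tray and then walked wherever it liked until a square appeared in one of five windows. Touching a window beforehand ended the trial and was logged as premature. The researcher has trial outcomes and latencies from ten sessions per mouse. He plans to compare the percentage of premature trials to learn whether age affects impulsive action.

**1. When does counting only completed early responses leave out an important measure?**

It does so when an animal must maintain a position, such as keeping its snout in a port, until a cue. The animal can then pull out and return without finishing the response. These canceled attempts often outnumber completed ones and deserve their own score, particularly at long holds.

**2. Does that concern change this researcher's plan?**

It does not, because his mice walked wherever they liked during the delay. Leaving the tray was ordinary task behavior, and coming back did not mark a broken hold. Premature screen touches are the appropriate measure.

**3. How should he carry out the comparison?**

He should calculate 100 × premature trials / all started trials for each mouse and session. He then tests the effect of age, accounting for repeated sessions and for sex if both were used. He should check that a few mice do not drive the result, and compare completed trials and latencies for signs of slowing or reduced motivation. He can then report the age comparison as planned.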